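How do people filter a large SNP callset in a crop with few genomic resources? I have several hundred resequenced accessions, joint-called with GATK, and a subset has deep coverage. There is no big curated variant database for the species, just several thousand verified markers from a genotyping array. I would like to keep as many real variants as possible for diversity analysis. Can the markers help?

What stands out is that your markers were verified on another platform. That tells you they are polymorphic, but says little about their quality in your alignments.

They can support variant quality score recalibration (VQSR), provided you vet them. Otherwise, mismapped and strand-biased markers become positive examples. Your wish for high sensitivity makes this worse, since a 99.9% tranche may sacrifice only one truth site per thousand and must stretch to cover the rest.

Take the marker rows from your unfiltered VCF and throw out those with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking the limits against your histograms. Hand the remainder to VariantRecalibrator as training and truth with prior 13. Run it on the raw calls and apply 99.9%.

The evidence is indirect, so check that your retained SNPs reproduce the deep samples' clusters and linkage disequilibrium decay, concentrating on SNPs where filtering methods disagree. If your population is extremely divergent, around 10% at the sequence level, expect little gain from VQSR. Plain hard filtering is reasonable there.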